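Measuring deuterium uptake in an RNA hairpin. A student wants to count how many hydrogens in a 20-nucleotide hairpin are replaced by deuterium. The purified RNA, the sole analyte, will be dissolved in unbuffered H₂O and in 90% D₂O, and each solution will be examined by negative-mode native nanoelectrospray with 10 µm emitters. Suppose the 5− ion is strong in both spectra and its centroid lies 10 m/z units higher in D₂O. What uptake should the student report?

The ordinary calculation applies. Multiply the centroid shift by the magnitude of the charge to obtain the mass increase, and divide by 1.006 Da, the mass difference between deuterium and hydrogen. Here, 10 × 5 gives 50 Da, or about 50 deuteriums retained in the detected ion. Use the same charge state and the adduct-free peak in both spectra, so that bound sodium is not counted as uptake.

Heavy water does more than shift masses in some other samples. When unbuffered solutions are sprayed from wide emitters in negative mode, it suppresses many peptides and proteins, and at 90% it can make a peptide/RNA mixture resemble pure RNA. Anyone seeking those components should look in H₂O or in positive mode.

This solution contains only hairpin RNA, which is largely spared, and its ion is strong in both solvents. No conclusion rests on a missing peptide or protein peak, so there is no reason to change polarity or emitters. The student should proceed as planned and report an average uptake of about 50 deuteriums.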